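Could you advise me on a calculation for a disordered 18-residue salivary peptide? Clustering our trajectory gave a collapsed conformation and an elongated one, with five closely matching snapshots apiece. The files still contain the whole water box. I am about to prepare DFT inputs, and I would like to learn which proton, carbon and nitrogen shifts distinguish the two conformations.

Relax each snapshot inside frozen waters, then delete them and calculate shifts in continuum solvent alone. Across five snapshots, chance water positions create enough scatter to conceal most conformational differences. The continuum underestimates amide proton shifts, but shared offsets subtract out.

Try empirical predictors such as SPARTA+ first, as they can match or beat DFT's separation. Regardless of atom type, keep nuclei whose means differ by over 3.29 pooled standard deviations. Findings differ among laboratories, so check the scatter on a few residues with and without waters.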